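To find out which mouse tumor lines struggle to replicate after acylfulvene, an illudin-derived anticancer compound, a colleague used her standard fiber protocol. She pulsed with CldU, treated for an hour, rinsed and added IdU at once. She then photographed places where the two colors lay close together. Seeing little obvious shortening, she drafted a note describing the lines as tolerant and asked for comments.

These slides cannot yet establish tolerance. Like illudin S, acylfulvene requires reductive activation. The effect of illudin S on forks develops for hours after removal, so an immediate pulse could miss a defect with this compound too.

The essential revision is to postpone IdU. She should keep CldU ahead of treatment, at 25 µM for 30 minutes, and wash both before and after the drug. The cells should then spend about three hours free of drug and label before receiving 250 µM IdU for 30 minutes and being harvested in cold PBS.

She should also stop selecting nearby colors, which may come from different forks. Each sample's median IdU length divided by its median CldU length answers her question without continuous tracks.

The interval is borrowed from sparse evidence with illudin S in human fibroblasts. She should pilot zero, one and three hours, selecting the earliest that clearly distinguishes polymerase κ-depleted cells from their undepleted counterparts. Every line also needs a vehicle control on the same schedule, with a ratio close to one.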